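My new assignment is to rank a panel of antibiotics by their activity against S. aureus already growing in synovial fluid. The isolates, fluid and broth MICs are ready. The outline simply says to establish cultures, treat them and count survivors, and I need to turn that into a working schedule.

I need to define "establish" first, because the cells aggregate while I wait. Joint infections can contain both microscopic aggregates and visible clumps, and an arbitrary wait would give me a ranking for an unknown size.

Starting at 10^5 CFU/ml, at 37°C and 200 rpm, I can pencil in 6 hours for 5–30 µm aggregates and 9 hours for visible clumps. Not every lab sees that timing. I will therefore image each isolate and fluid lot in the final vessel, from the first hour until clumps appear.

That gives me two dosing points. The first comes when most cells are in 5–30 µm aggregates and nothing is visible, and the second when I can see clumps. Poor killing must play no part in that decision. At each point I will add an equal volume of double-strength drug in synovial fluid and count dispersed parallel wells, then disperse and count survivors 24 hours later. Since efficacy may change with size, I will report both rankings.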